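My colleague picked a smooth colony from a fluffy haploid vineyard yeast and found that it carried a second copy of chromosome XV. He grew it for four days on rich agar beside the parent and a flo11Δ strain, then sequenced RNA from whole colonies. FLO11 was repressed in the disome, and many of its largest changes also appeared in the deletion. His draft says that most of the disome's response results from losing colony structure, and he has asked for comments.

So far, he can say only that deleting FLO11 reproduces those changes. Both strains are short of Flo11, whose loss can alter many genes, including its upstream regulators, even where smoothness changes very few.

He should sequence two cis3Δ isolates alongside his strains, checking that they are smooth and keep most FLO11 expression. After correcting for chromosome dosage, he should compare the sizes of the strongest changes from the parent. The quietest equally smooth mutant best estimates the shape effect. Changes missing there but shared with flo11Δ are consistent with a response to reduced Flo11.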